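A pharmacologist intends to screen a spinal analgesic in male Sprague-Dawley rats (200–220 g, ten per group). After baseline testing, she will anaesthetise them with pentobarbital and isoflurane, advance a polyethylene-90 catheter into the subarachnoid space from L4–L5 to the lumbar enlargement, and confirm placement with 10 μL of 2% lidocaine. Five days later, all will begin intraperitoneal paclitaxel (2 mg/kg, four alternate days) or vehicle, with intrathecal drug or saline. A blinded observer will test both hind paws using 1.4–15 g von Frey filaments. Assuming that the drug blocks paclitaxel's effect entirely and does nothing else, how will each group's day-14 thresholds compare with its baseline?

On pharmacology alone, only the paclitaxel–saline group would fall below baseline. However, baseline precedes surgery, so any catheter injury also enters that comparison.

That is likely to matter here. PE-90 is about 1.27 mm across, twice the diameter of the usual PE-10, in a canal only roughly 2–3 mm wide. It will probably compress or inflame the roots serving the hind paws, and because it stays in place, five days of recovery will not remove the cause. Lidocaine confirms placement without showing that the roots are healthy.

All groups share the catheter, so comparisons between them remain informative. To interpret changes from baseline, she should use PE-10, retest just before paclitaxel and exclude rats with motor deficits, since severe injury can instead blunt withdrawal.

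As planned, all four groups will probably fall below baseline, by an amount that needs measuring. Vehicle–saline, vehicle–drug and paclitaxel–drug rats should show similar decreases despite the drug working completely, and paclitaxel–saline rats should fall furthest, unless the 1.4 g floor hides the difference.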